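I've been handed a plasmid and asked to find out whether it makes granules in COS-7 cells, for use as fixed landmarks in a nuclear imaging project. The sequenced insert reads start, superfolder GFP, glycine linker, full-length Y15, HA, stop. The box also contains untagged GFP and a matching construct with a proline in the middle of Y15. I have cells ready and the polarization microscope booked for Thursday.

Seeing Y15 after the cargo makes me check what comes next. The tag can assemble poorly when it forms the extreme C-terminus, and then I would move it to the front or add HA behind it. Here HA already follows it, and this layout suits superfolder GFP. I have no reason to reclone.

A strictly monomeric cargo could cluster without showing dots, but superfolder GFP dimerizes weakly and forms puncta when tagged. Looking for granules is therefore a fair test. They should be mostly nuclear, which is what the project wants.

I'll transfect the three plasmids as they are, keep one dish untransfected, and compare puncta in cells of similar brightness. On Thursday I'll also collect parallel and perpendicular images, subtract the untransfected background from each, and calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥) with our detector correction G. If the fusion gives puncta and roughly half the anisotropy of the diffuse controls, I'll confirm with a routine lysate spin and pass it on.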